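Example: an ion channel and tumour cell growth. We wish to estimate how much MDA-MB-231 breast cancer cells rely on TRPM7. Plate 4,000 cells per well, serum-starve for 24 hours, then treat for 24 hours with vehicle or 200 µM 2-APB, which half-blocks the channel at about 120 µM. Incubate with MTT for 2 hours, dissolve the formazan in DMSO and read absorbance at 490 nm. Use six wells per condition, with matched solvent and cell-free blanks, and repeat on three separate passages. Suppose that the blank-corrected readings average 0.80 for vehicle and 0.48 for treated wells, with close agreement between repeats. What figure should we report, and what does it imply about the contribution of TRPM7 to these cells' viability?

Report that 200 µM 2-APB lowered the MTT signal by 40%, to 60% of vehicle (0.48/0.80). That figure describes the response to the compound, and the contribution of TRPM7 cannot be determined from it.

The attribution would hold only if 2-APB did little else that mattered at this dose. However, it also inhibits store-operated calcium entry and IP3 receptors, and blocks or activates several other TRP channels, at concentrations similar to or below those needed for TRPM7. These targets will be substantially affected at 200 µM, and disturbing calcium signalling for 24 hours could plausibly account for some or all of the decrease. Matched solvent, blanks and close repeats make the measurement reliable, but cannot identify the target responsible.

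Nor is 40% an upper limit. A simple binding curve predicts only roughly 60% channel block (200/320), so incomplete inhibition could understate dependence on TRPM7 while other targets exaggerate it. MTT also reflects both cell number and metabolic activity, so the result does not mean that 40% of the cells died.

To estimate reliance on TRPM7, knock it down or out, confirm the loss, and compare viable cell counts with control cells and cells rescued by re-expression. Then give 2-APB to the knockout cells. Any decrease that persists without the channel must arise through other targets.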